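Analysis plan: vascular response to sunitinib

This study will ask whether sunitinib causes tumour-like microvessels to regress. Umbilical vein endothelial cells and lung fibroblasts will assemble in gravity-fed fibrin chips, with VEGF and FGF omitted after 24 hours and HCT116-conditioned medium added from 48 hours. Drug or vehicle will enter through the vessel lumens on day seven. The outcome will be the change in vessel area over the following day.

Because the drug arrives through the lumens, a poorly perfused network could appear resistant simply through underexposure. The conditioned fraction will therefore be fixed before efficacy is tested.

We will not default to a 1:1 mixture, since fractions that high or higher produce extreme morphology and unreliable perfusion. Nor will we maximise plate αvβ3, which continues to increase across those doses. Our starting choice is one-third, which enlarges diameter by approximately 50% and preserves flow.

As the cutoff rests on inspection rather than tallied failures, a pilot will check it locally. A few chips each will receive zero, one-third or one-half conditioned medium, or one-half cell-free DMEM with serum. We will record day-seven dextran perfusion and diameter.

In the main experiment, flow will be verified before randomisation, and all exclusions will be reported. Percentage change in vessel area will be compared between drug and vehicle, with each chip as one replicate.

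We will test sunitinib at one-third if those networks widen and perfuse reliably, and pilot a lower fraction if they fail while unconditioned controls perfuse.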